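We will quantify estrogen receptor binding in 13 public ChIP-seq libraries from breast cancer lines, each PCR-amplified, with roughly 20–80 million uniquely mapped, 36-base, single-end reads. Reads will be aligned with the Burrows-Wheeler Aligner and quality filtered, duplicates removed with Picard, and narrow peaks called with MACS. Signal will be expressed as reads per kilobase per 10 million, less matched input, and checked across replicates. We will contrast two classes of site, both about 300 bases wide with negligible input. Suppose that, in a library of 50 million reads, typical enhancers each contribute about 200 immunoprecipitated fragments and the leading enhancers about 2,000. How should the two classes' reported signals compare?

Going by fragments, we'd expect a tenfold difference. Dividing by 0.3 kilobases and by five for library size gives about 133 and 1,333 units, with negligible input to subtract. Alignment and quality filtering should trim both classes similarly, provided they are similarly mappable.

Now let's look at what Picard does besides removing PCR copies. With single-end reads, it keeps one read per start position and strand, so independent fragments sharing a start are discarded too. Our 300-base site offers only about 600 such slots. That would hardly matter with a few dozen fragments, but we are trying to fit in 2,000.

If starts fall evenly, the number of occupied slots is 600 × (1 − exp(−N/600)), where N is the fragment count. For 200 fragments we keep about 170, and for 2,000 we keep about 580. We lose 15% at typical enhancers and over 70% at leading ones. Real starts cluster around the summit, which brings saturation sooner. Library normalisation cannot restore the ratio, and replicates will agree because they share the ceiling.

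So we should expect roughly 113 versus 386 units, taking 50 million as the denominator. That is about 3.4-fold, possibly less, despite a true tenfold difference. We can keep deduplication for peak calling, but should quantify those peaks with duplicates retained, or with a correction based on the PCR duplication rate in low-coverage regions. Otherwise we will flatten the strongest enhancers, especially in the deepest libraries.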